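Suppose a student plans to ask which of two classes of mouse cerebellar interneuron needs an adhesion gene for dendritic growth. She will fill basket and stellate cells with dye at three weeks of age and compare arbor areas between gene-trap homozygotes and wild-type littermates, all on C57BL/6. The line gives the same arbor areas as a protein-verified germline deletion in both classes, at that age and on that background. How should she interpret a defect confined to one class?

She can read it as a selective requirement for arbor growth under those conditions.

Such a reading becomes unsafe when the only evidence that a cell can do without a gene comes from an unvalidated trap. In mouse retina, the Sema6a LacZ trap disrupts ON starburst cells and leaves OFF cells looking normal, although germline deletion reduces OFF arbor area by nearly half. A strong phenotype in one population therefore cannot vouch for a negative result in another.

The student's line, however, already agrees with a verified deletion for her cell classes, measurement, age and strain. Breeding a replacement would take many months and supply the same answer.

The ordinary design applies. She should sample the same lobules in each genotype, trace completely filled cells without knowing their genotype, and treat the animal as the unit of replication. She should then estimate the change in area for each class, with a confidence interval, and test whether the two changes differ. The experiment goes ahead with the trap.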